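Two nicks, one at each end of a row of repeated genes, can make yeast lengthen the row. You might choose your most active cutter for both ends. But pairing it with a weaker partner can add more copies, possibly because breaking both ends together prevents useful repair.

Now take gourd seeds, soaked for a day in bacteria that carry a gene-silencing vector. At the density customary for leaves, far fewer seedlings are silenced than at less than half that density, possibly because the load provokes defences. The mechanisms needn't be related, but in each case the forceful choice overshoots.

Keep that in mind as we review a routine job.

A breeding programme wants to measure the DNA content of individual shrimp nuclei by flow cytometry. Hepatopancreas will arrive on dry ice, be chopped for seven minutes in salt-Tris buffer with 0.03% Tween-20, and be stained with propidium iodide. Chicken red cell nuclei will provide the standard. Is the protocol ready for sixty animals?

Notice that the strength of the release step is inherited, like the leaf density used on seeds. Treatment beyond what a material needs can cost you the very thing you're collecting. Here that is whole nuclei, so we risk sparse events and smeared peaks, which someone might read as abnormal DNA content.

It isn't ready. In frozen shrimp hepatopancreas, thawing in buffer is enough to liberate nuclei, and the usual Tween can wreck them, probably by acting on them directly. So we go further than weakening the detergent, and remove it. Mince for a minute on ice, pipette for a minute, and pass the suspension through 40 µm and then 20 µm mesh. This method comes from sequencing work, so confirm on spare tissue that it gives a tight fluorescence peak.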